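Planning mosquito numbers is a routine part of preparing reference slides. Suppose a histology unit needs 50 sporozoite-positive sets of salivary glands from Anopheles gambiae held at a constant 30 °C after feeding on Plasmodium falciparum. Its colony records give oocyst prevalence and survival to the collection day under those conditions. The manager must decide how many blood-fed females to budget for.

Budget for 50/(S × O × C) females, where S is survival, O is oocyst prevalence, and C is the proportion of oocyst carriers whose glands ever become positive. At moderate temperatures, C is almost one and is easily forgotten. Above 28 °C, many established infections fail, and at 30 °C a budget omitting C would yield only about seven of the 50 specimens. Waiting longer will not recover the rest. Allow roughly seven times as many females, and because this factor is uncertain, check it in a pilot cage by dividing final gland prevalence by oocyst prevalence.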